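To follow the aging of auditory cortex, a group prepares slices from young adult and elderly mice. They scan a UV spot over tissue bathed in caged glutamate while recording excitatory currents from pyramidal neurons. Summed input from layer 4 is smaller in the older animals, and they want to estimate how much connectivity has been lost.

Write measured input as M = C × f, where C is connection strength and f is presynaptic firing. Flashes also trigger faster parvalbumin interneurons, which apparently suppress a fraction s of that firing, giving M = C × f₀ × (1 − s), with f₀ the unsuppressed firing. Because s may vary with age and layer, smaller M need not mean smaller C.

Reduce s directly by expressing halorhodopsin in parvalbumin cells and applying 593 nm light from 7 ms before until 60 ms after each flash. This avoids the epileptiform activity of GABA-A blockade. Compare ages using silenced maps, and measure each layer's silenced-to-control ratio.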